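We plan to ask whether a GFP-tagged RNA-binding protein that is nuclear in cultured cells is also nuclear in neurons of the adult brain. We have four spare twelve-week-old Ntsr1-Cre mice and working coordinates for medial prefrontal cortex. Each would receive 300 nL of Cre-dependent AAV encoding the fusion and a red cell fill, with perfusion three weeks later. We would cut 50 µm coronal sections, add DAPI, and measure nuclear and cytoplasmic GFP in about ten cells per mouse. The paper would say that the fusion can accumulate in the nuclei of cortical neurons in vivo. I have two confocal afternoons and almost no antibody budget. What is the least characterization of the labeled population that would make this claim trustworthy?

The claim is modest: the fusion can accumulate in nuclei of cortical neurons. It requires that the scored cells be cortical neurons and that their nuclear fluorescence represent the fusion, but it does not require a subtype identity.

Ntsr1-Cre is best characterized as a layer 6 corticothalamic driver in sensory cortex, and labeling in medial prefrontal cortex could be sparser or different. That would matter for a claim about corticothalamic cells, but any cortical neuron satisfies this one. The same reasoning covers a little Cre-independent viral expression. Glial labeling or spread outside cortex would matter, but the red fill reveals dendrites and pyramidal morphology, while DAPI and anatomical landmarks establish location. Antibodies would add little.

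Neuronal somata have a thinner rim of cytoplasm than many cultured cells, so perinuclear signal could appear nuclear in a projection through a 50 µm section. Single confocal planes through the nuclear center, with DAPI and the fill defining the compartments, resolve that. Viral overexpression may differ from expression in culture, and the tag may alter localization, but the statement concerns what the fusion can do rather than where the endogenous protein resides.

Cleaved GFP could enter nuclei passively. However, free GFP distributes through both compartments with at most modest nuclear enrichment, so it would not explain strong nuclear accumulation against dim cytoplasm. The planned measurement distinguishes these patterns. About ten cells in each of four mice is adequate to show that accumulation occurs reproducibly.

The planned experiment is therefore sufficient, with no immunostaining or tracing. The minimum characterization is a low-magnification red and DAPI image locating the labeled cells in cortex for each mouse, together with neuronal morphology visible in the measurement images. Cells should be chosen in the red channel before viewing GFP. Nuclear enrichment is likely, though not assured by the culture result, and confidence is high that this characterization would support the sentence as worded.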